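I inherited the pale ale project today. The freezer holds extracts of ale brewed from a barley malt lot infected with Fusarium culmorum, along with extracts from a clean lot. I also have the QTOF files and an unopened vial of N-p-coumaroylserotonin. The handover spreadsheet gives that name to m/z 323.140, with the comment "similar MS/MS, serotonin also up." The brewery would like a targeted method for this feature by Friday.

My instinct is to infuse the standard, but nothing in that spreadsheet tells me which side of the amide carries the oxygen. An isomer could rise with serotonin and share much of the spectrum. I could spend all week perfecting a 147.04 transition that never sees our marker.

So I'll open the ale's spectrum first. Coumaroyl would appear at 147.044, but in this sort of beer I should expect cinnamoyl at 131.050. That would leave 323.140 − 131.050 = 192.090 for the amine, putting the extra oxygen there.

If so, I'll optimize 323.1 → 131.05 on the infected-lot extract and see whether 103.05 and 77.04 work as qualifiers. The vial becomes my exclusion test. I'll spike it in with the 147.04 channel running and look for a separate peak. I also need my transitions to line up with the QTOF feature and to be lower in the clean ale.

I still won't know the amine's structure, so the brewery would get relative responses labeled "putative oxygenated cinnamoyl-serotonin derivative." Little is known about other cultivars or isolates, so I'll reread the acyl ion whenever they send different material.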